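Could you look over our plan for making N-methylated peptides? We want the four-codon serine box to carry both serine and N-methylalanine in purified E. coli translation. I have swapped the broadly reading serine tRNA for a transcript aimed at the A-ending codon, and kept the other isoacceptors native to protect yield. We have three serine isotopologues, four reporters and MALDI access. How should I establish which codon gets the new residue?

Replace the remaining native serine tRNAs with transcripts first, and use hyperaccurate S12 ribosomes. A codon goes to the strongest competitor, and a native tRNA can beat a correctly paired transcript. Your native G-ending reader is the main threat, because its wobble C can pair opposite A. Hyperaccurate ribosomes still admit that mismatch, although they reject wobble G opposite A.

Charge each transcript with its own isotopologue. Verify equal charged amounts by derivatization, nuclease P1 digestion and mass spectrometry. Translate each reporter with about 5 µM of each tRNA for 30 minutes at 37 °C, omitting serine and its synthetase. Correct natural isotope overlap between products within four daltons, then divide each peak by the competitors' total. Assign codons to their dominant readers and check the product mass from a combined template.

Repeat with N-methylalanine at 10–15 µM per tRNA, raising any loser toward 30 µM. The evidence comes from leucine and valine, so let these measurements decide whether serine splits cleanly.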